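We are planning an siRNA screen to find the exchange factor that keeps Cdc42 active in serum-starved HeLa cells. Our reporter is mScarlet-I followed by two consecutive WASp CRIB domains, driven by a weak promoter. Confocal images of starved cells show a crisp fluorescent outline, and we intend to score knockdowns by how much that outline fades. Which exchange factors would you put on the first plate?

The two consecutive CRIBs could produce that outline themselves. This arrangement localizes to resting membranes even with a weak promoter, so your screen might track something other than Cdc42 activity. The evidence is qualitative and the mechanism untested, so check before ordering siRNAs. Fuse one CRIB to dimericTomato, or move mScarlet-I between the two. Either partly prevents prelocalization and responds better than one domain. Image starved cells beside free fluorescent protein, then verify relocation by recruiting the ITSN1 catalytic region with rapamycin. Screen only if a responsive reporter shows resting enrichment that falls with Cdc42 knockdown.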